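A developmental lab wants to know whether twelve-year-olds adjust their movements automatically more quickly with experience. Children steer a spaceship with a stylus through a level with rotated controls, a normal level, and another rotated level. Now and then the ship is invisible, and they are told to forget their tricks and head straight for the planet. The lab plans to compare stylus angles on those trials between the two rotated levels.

Question 1. Would larger angles early in the repeat level establish faster implicit learning?

They would not. Children may recall their trick immediately and sometimes use it despite the instruction. Retaining a tenth of an extra 20° of aiming would add 2°, enough to disguise a small decline.

Question 2. How should the game measure it instead?

Send the ship along a fixed path 15° off the planet. Explain that its direction cannot be controlled, and have children always move straight to the planet, so they never switch plans. Verify this through debriefing and steady reaction times. After equal pauses, end both levels with ten invisible-ship cycles. Between levels, reverse the offset until movements return to baseline, then provide at least thirty normal cycles and check for rebound.

Question 3. If adaptation is now smaller the second time, did the first rotated level cause that?

It may not have, because washout feedback also suppresses adaptation. Compare the repeat level with the first exposure of other children who have had equally long normal play.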